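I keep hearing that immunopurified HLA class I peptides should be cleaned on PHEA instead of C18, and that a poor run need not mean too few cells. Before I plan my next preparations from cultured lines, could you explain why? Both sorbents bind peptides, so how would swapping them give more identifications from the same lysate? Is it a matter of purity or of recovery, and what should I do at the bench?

Purity is the established reason, and recovery may contribute. C18 retains polymers and detergents and releases them with your peptides. During the run they coelute, suppress peptide ionization and compete for selection for fragmentation. That is how a sample containing hundreds of identifiable peptides can return almost none. PHEA, or polyhydroxyethyl aspartamide, works by hydrophilic interaction. It keeps peptides bound in high acetonitrile while those contaminants are washed out.

For heavily contaminated class I preparations from cell lines, the result is roughly three times as many identifications, with the gain varying between samples. Some of that difference may arise because C18 loses peptides when loaded without trifluoroacetic acid, so optimized C18 might equal PHEA on clean material. Removing contaminants helps in either case.

At the bench, begin by making a binding solvent of 90% acetonitrile and 20 mM ammonium formate at pH 3. Place glass fiber in a tip and pack 10 µl of PHEA (12 or 20 µm, 200 Å) on top, with a 1 minute spin at 350g. Pass through 100 µl of 0.5% formic acid, followed by the same volume of binding solvent, then of 200 mM ammonium formate, then of water. Equilibrate with two passes of binding solvent.

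Take up the dried peptides in 10 µl of 200 mM ammonium formate, and add 90 µl of acetonitrile so that they will bind. Load them and wash with 100 µl of binding solvent. Collect two 100 µl elutions in 50% acetonitrile with 0.2% acetic acid, then dry and reconstitute for LC-MS/MS.

Should a cleaned sample still give few identifications, inspect its run for detergent peaks or ladders, spaced by 44 Da for polyethylene glycol, and use a fresh PHEA tip on the remainder if they overlap the peptides. For your next preparations, keep your present cell numbers and make PHEA the cleanup for every detergent-lysed sample.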